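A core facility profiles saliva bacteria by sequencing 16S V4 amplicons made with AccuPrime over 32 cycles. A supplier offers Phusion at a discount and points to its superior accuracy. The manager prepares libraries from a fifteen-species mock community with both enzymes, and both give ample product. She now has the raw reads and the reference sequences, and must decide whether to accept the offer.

Question 1. Why is superior accuracy insufficient reason to switch?

It refers to base misincorporation. Chimeras have a different cause, the priming of incomplete products on related templates, and the more accurate enzyme may generate several times more of them. Denoising leaves few base errors with either enzyme, whereas many chimeras remain after filtering.

Question 2. What should she calculate from the reads?

She should build every two-parent chimera of the references and flag reads that match one at least three bases better than any single reference. Multiplying flagged reads by 100 and dividing by total reads gives the chimera percentage. She should score base errors separately on the rest, before and after denoising. The percentage her chimera caller removes is no substitute, since poor detection also gives a low number.

Question 3. How should she decide?

With similar yields and denoised errors, she should take the enzyme that forms fewer chimeras, after checking saliva extracts and lower cycle numbers. AccuPrime is the likelier winner, but support for any general ranking is slim, so her own counts take precedence.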